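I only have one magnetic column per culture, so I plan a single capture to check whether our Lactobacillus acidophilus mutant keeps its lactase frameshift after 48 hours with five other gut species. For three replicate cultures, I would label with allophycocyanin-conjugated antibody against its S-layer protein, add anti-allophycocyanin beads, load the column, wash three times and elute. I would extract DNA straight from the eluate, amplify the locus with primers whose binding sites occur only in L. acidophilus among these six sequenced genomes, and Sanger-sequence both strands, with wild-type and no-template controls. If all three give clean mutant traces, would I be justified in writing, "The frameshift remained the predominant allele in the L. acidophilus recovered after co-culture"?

The claim concerns the majority allele among recovered L. acidophilus. It would fail if the traces came from another organism, or if the procedure favoured the frameshift enough to make a minority allele appear dominant.

A single magnetic capture will probably carry over other species, even after three washes. However, the primer sites occur only in L. acidophilus among the six genomes, so carried-over cells contribute background DNA without a competing target. The sequence itself also confirms the identity of the locus. A second column would improve a purity that this assay does not require.

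The next question is whether mutant and revertant cells would be recovered equally. Capture depends on the S-layer protein, which has no direct connection to the lactase reading frame. Growth state might shift labelling or lysis somewhat, but both genotypes share the same strain background and wall structure, and the sentence is already restricted to recovered cells. Dead inoculum cells could contribute DNA, which would matter for a claim about viability or fitness, but neither is asserted.

Amplification should also treat the alleles alike, since a frameshift and its revertant would use the same primers and give products of nearly identical length. Beads or other eluate components might inhibit PCR, but they would weaken both products together. The wild-type control shows that the intact allele can be amplified and read, while the no-template control checks for reagent contamination with mutant amplicon.

Sanger sequencing can miss variants below roughly 15 to 20 percent, so clean traces cannot exclude a small revertant population. Predominance, however, requires only a majority. An allele of different length approaching half the templates would produce obvious overlapping peaks beyond the frameshift in both reading directions. A compensating mutation elsewhere could restore lactose use, but the frameshift would still be present, and the sentence makes no claim about phenotype.

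None of these risks undermines the statement at the strength proposed. Clean mutant traces from all three cultures, with the controls behaving as expected, would justify the sentence as written, and the single capture can proceed as planned.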